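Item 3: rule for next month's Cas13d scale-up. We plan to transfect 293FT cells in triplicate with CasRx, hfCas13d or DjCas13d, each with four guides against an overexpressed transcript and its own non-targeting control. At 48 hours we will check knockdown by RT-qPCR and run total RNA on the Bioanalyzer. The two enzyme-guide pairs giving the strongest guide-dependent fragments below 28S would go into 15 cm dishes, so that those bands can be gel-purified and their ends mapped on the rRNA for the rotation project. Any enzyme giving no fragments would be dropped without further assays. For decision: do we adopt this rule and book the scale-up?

A 15 cm dish of 293FT cells should yield a few hundred micrograms of total RNA, roughly half of it 28S. If only 2% of that ends up in a discrete fragment, there are a few micrograms to purify. Even after losing three quarters in the gel, I would have several hundred nanograms, enough for adapter ligation and end mapping. A distinct Bioanalyzer peak probably needs something like a percent of the rRNA, so the screen's detection limit sits conveniently near the amount worth purifying.

Could the screen miss everything? Collateral cleavage depends on how much enzyme is activated, and an overexpressed target supplies plenty of activator. These cells transfect well, so untransfected neighbours should dilute the signal perhaps twofold at worst. Ribosomes turn over in days, and nicked rRNA can stay held within them, making 48 hours a reasonable time for fragments to accumulate. Four guides per enzyme make uniformly poor targeting unlikely, and RT-qPCR will help show whether it occurred. Collateral loss of reference transcripts could distort the knockdown figures, but those do not determine the ranking.

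Handling damage or transfection toxicity could also produce material below 28S. Each enzyme has its own non-targeting control, though, and a difference reproduced in triplicate is hard to blame on either. Some guide-dependent cuts might come from a downstream cellular nuclease. That would affect claims about mechanism, while leaving the ends just as mappable.

The part that sounds severe is dropping an enzyme without further assays. A clean trace would not prove an absence of collateral activity, since messenger RNA is only a few percent of the total and could be damaged invisibly. But the project needs bands to cut out. An enzyme whose products appear only in a more sensitive assay would be a poor source of them, so that result would not alter the choice. Nor does it matter if both winners use the same enzyme.

I would adopt the rule as written and book the scale-up.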